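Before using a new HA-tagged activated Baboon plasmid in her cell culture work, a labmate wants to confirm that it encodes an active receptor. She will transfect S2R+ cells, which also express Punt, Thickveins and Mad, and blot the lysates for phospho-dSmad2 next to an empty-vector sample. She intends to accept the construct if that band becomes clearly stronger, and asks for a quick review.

Most people would start by comparing construct and vector lanes for a stronger band, and here that is the right experiment.

Looking only for an increase becomes risky when a related pathway already generates the signal being read. Phospho-Mad in the larval wing pouch is such a signal. BMP receptors maintain it, and overexpressed activated Baboon abolishes its gradient, so someone searching for a gain would miss the inhibition. Her readout, though, is phosphorylation of dSmad2, Baboon's own preferred substrate, and she asks only whether the construct is active. Any effect on BMP signaling in these cells would leave that answer unchanged.

She can follow the ordinary procedure.

1. Seed matched wells and transfect equal amounts of DNA, using the new plasmid in one set and empty vector in another. Include a previously validated activated Baboon plasmid if one is available.

2. Allow two to three days for expression. If the promoter is inducible, give every well the same induction.

3. Lyse the cells on ice with protease and phosphatase inhibitors, and load equal amounts of protein.

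4. Probe for phospho-dSmad2, for HA to confirm that the receptor is made, and for total dSmad2 or a loading control.

5. Using unsaturated exposures, divide the phospho-dSmad2 signal by the total dSmad2 or loading signal, and compare that value with the vector lane.

6. Repeat with an independent transfection. Should the band fail to rise, check HA expression and the plasmid sequence first.

There is no need to add Thickveins knockdown or extra Punt, which address what the receptor does to Mad. Depleting dSmad2 would remove the very protein she is measuring.

I approve the plan as written. A reproducible rise in phospho-dSmad2 is enough for her to accept the construct and start using it.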